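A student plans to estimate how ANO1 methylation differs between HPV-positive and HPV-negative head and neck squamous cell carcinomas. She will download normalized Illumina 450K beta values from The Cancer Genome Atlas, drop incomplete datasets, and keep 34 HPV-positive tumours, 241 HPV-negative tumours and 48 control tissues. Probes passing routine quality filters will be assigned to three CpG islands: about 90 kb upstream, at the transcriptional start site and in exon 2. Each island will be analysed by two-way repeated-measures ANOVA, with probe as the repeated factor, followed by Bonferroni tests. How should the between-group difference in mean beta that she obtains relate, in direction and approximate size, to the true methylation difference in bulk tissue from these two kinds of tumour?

Consider what a cytosine in ANO1 goes through. After excision, it waits minutes to perhaps an hour before freezing. Transcription may shift, but its methyl group is covalently attached and little replication occurs, so its state survives the wait, storage and extraction. Bisulfite then converts that state into a sequence difference, regardless of HPV status. Stromal and immune DNA travel alongside it, but they belong in the bulk tissue value you are asking about.

On the array, could probe chemistry create a group difference? The molecule meets the same probe whichever tumour it came from, so fixed offsets largely cancel. Background compresses beta values away from zero and one, slightly shrinking differences without reversing them.

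Its hospital or processing batch could matter if closely tied to HPV status. However, these tumours came from multiple centres through a common pipeline, and residual shifts are probably a few hundredths of beta at most. That threatens a tiny difference, but hardly one of 0.1–0.2.

Her estimate should therefore match the true bulk difference in direction and approximate size, perhaps slightly attenuated. Uncertainty will be roughly a few hundredths of beta, set mainly by the 34 HPV-positive tumours, and the result applies to the CpGs probed in each island.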